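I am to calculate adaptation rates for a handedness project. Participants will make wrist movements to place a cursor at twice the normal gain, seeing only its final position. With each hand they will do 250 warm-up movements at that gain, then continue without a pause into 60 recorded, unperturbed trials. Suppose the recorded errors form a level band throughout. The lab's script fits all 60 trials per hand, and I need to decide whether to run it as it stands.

My first thought is whether these files contain any initial learning. When people meet a new gain, their rate is lower in early trials, probably because the mapping is still being acquired. A stretch of decaying errors with the same sign lowers the estimate, and a hand that began further off could look less adaptive.

Here, though, each hand has made 250 movements at the same gain before recording starts, and the recorded errors are level. Any initial decline is already over. Trimming would throw away usable pairs and widen my intervals.

So I need only the ordinary fit. For each hand I will regress e[t+1] − e[t] on the signed error e[t], with an intercept, and take minus the slope. That uses 59 pairs. Because independent noise also produces a rate near one, I will refit repeatedly shuffled copies of each series, and I will not describe a rate inside that range as evidence of correction.

I will run the script unchanged on all 60 trials.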